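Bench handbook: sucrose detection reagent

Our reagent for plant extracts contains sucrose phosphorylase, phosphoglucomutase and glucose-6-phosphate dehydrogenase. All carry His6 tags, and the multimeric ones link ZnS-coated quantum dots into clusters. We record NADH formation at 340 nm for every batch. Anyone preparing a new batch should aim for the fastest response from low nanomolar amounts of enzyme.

These rates arise from intermediates passing between clustered enzymes, whose neighbors are probably fixed as they bind.

1. Start with buffer and dots, so binding begins immediately.
2. Add phosphorylase, mutase, then dehydrogenase, mixing gently, 10 minutes apart. Pathway order outperforms premixing, while reverse order does worse than either.
3. Make another batch, adding a third of the dots before each enzyme, with 10 minutes between additions. Fresh dots can raise flux further.
4. Assay both against a matched premix, unshaken and in triplicate, because results vary between laboratories. Keep the fastest.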